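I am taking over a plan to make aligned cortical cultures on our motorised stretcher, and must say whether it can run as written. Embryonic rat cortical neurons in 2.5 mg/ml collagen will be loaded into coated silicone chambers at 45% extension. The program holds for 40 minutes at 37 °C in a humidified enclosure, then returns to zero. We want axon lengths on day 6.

Small gels drying during the hold would be the natural worry, but the enclosure is humidified. That leaves the return stroke, which moves a sample that has had time to turn from liquid to solid. Once a material can no longer flow, imposed movement tends to reach whatever is embedded in it, and even compact, rounded cells may suffer.

After 40 warm minutes, my motor would be compressing a finished network around the neurons. I could get buckled fibrils and measure axons from a few unrepresentative survivors. Hippocampal neurons released from 50% after setting look viable at two hours but are mostly dead by day 3, probably from that stress. Cortical cells at 45% are close enough for suspicion, though I do not know their tolerance.

I will rewrite the program before running it, because releasing early is better supported than simply reducing the strain. It will hold the ice-cold mixture for about five minutes at room temperature, return to zero, and only then warm to 37 °C for 30 minutes. I will tune the hold with labelled collagen to the earliest release that aligns, then require day 3 live/dead and metabolic results comparable to those of unstretched chambers.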